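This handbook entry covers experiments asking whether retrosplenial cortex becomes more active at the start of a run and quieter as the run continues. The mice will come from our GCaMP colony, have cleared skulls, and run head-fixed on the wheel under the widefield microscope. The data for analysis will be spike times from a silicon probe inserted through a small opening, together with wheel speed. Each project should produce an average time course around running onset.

1. Align the sorted spikes to running onset and analyze them as usual, because this experiment measures firing with electrodes. Running does distort widefield fluorescence: through cleared skull, even GFP brightens quickly and then slowly dims. Claims based on that light need matched GFP-only mice, but spike times do not depend on it, so no such animals are needed here.

2. Use one speed threshold to define onset in all sessions, and require a period of rest beforehand. This gives every bout a comparable baseline.

3. Apply the usual sorting and unit stability criteria, so that each rate describes a consistently recorded unit.

4. Count spikes in bins around onset, and divide by the bin width and the number of contributing bouts. This converts counts to firing rates.

5. Compare early and late rates with the resting rate, and summarize by mouse, since units from one animal are not independent.

6. Report a reliable early increase as increased firing and a reliable late decrease as reduced firing.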